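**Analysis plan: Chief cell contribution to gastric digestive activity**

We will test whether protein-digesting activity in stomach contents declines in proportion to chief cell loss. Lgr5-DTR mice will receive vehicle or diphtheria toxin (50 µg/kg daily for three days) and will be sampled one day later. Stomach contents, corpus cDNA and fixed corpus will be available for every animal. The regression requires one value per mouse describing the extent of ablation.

The predictor will come from sections stained for gastric intrinsic factor (GIF), and will equal 1 − (the animal's GIF+ cells per gland ÷ the vehicle group mean).

Neither Lgr5 qPCR nor Lgr5 in situ signal will determine scores or exclusions. Cells that escape killing seem to boost this Wnt target, which can fully offset the loss and make an almost completely ablated mouse score as untreated. Since that compensation is lightly documented and inconsistent across laboratories, we will plot Lgr5 against GIF counts to check for it in our cohort.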